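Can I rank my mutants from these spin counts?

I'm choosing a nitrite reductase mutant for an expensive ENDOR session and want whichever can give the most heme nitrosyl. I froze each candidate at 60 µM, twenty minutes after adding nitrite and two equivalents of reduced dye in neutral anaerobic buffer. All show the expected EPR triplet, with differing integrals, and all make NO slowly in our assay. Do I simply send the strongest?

That ranking could discard your best candidate, because it reflects slow formation and NO escape as the dye runs out. Samples made this way may be less than half occupied.

Prepare each again, reducing for half an hour before adding diethylamine NONOate to 1.8 mM from alkaline, oxygen-free stock. The surplus NO keeps the heme loaded. Allow roughly another hour under a cap, then freeze anaerobically and recount. Timing is established for few mutants, so confirm each one's optical plateau. Rank those counts, checking line shapes too, since the product is mainly five-coordinate.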